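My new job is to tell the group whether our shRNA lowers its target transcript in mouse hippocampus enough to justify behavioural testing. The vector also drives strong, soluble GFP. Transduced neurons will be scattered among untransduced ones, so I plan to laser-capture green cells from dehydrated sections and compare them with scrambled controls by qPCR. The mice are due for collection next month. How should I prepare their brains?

A trustworthy knockdown estimate needs correctly picked cells and good RNA. Fixing generally compromises the RNA, and plain freezing tends to dim GFP. Bright eGFP microglia stay visible in dehydrated, unfixed, sucrose-treated brain, with RNA integrity above 8. That visibility may come from the sucrose, or from strong labelling combined with immediate transfer into ethanol.

To see whether my neurons follow suit, I'll perfuse one mouse with RNase-free PBS, then 20% sucrose, soak the brain overnight in 30%, and freeze it in −40 °C isopentane. If fully dehydrated, dried sections show clear neurons and integrity around 8 or higher, I'll collect both groups that way.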